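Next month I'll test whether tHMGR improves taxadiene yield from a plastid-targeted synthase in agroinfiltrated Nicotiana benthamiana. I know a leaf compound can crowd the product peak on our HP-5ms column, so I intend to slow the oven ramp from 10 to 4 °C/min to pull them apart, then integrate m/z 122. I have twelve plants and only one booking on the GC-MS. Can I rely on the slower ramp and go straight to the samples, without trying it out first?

No. Changing the oven program is the right first attempt, but that ramp has not been shown to separate this pair. At 10 °C/min, the host compound elutes only about 0.1 minute before taxadiene, and it shares m/z 272, 257, 122 and 107. Since tHMGR raises it about ten times more than full-length HMGR does, any remaining overlap could pass for a yield gain. Use the start of your booking for a trial.

1. Infiltrate synthase alone, tHMGR alone and both together, balancing the Agrobacterium density with empty vector. The tHMGR-only leaves are indispensable, as they supply the host compound without taxadiene.

2. Harvest after five days, weigh the tissue and extract with hexane containing nonadecane.

3. Get reference runs of the two single-gene extracts. Inject 1 μl splitless with helium at 1.0 ml/min, hold at 80 °C for 2 minutes, ramp at 10 °C/min to 200 °C and hold for 10 minutes. Scan m/z 30–300. On a 30 m × 250 μm × 0.25 μm column, expect taxadiene near 18.8 minutes.

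4. Mix those two extracts and run the mixture with your slower ramp, still in full scan. Follow the host compound by its extra ions at m/z 218, 203, 175 and 147. You want two resolved peaks, with the taxadiene spectrum matching the synthase-only reference from front to tail. Appearance alone is not enough, because a small amount of the host compound can leave what looks like a single peak.

5. If they still overlap, try another program or a different column. Should nothing separate them, report the effect of tHMGR as undetermined.

6. Once the mixture is resolved, run all three treatments under those conditions. Integrate only taxadiene, normalize to nonadecane and leaf weight, and compare the combined treatment with synthase alone.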